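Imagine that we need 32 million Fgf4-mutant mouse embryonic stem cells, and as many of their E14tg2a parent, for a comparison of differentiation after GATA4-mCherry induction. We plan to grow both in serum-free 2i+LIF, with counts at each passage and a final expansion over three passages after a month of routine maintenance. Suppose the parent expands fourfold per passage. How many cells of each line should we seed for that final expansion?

Seeding S cells and harvesting H defines the fold expansion, F = H/S. Assuming that F stays constant and every cell is replated, k passages yield S × F^k. Reaching N therefore requires S ≥ N/F^k. For the parent, this is 32 million/4³, or 500,000 cells.

Using that number for the mutant assumes equal F, which is the step that fails. Bench experience is that these mutants proliferate much more slowly in long-term serum-free 2i+LIF, for unknown reasons. With mutant expansion M, the harvest is only (M/4)³ of the target. Purely for illustration, M = 2 would give one eighth. There is no firm figure for the size or onset of slowing, so an early count cannot guarantee later growth either.

We should therefore maintain mutants with 10% fetal bovine serum from the outset, a workable measure not shown to surpass alternatives. Serum effects may persist, so parental controls need the same history. We will measure each line's F in that medium, seed at least 32 million/F³, and withdraw serum from both at least one day before induction.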